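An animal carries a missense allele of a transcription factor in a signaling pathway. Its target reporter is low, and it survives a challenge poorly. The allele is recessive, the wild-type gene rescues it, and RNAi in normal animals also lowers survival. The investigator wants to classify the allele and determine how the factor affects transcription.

Write expression schematically as E = B + A − R, where B is factor-independent expression, A is activation and R is repression.

A null gives B. A protein locked into repression gives B − R. If survival requires induction well above B, both animals fare badly. If wild-type protein displaces the locked form, both alleles are also recessive and rescuable.

Removing the product separates them, since only B − R rises. Therefore, perform verified knockdown in the mutant and look for reporter recovery against vector controls. Then subtract null from wild-type expression, with and without stimulus, to estimate the normal factor's net contribution in each condition.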